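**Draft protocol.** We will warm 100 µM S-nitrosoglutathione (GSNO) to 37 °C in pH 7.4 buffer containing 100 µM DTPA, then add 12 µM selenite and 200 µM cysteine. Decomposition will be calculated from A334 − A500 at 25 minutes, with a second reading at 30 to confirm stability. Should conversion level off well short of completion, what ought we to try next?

**Comments.** Both readings treat whatever signal is left in an unseparated mixture as the target's. When other components share the detection band, their contribution is included, however steady the number looks. In tumour imaging, for example, a probe meant to light up only after enzyme attack glows even when intact, and if it is left on the tissue that glow counts as enzyme activity.

Here secondary products would count as GSNO. You would diagnose a stall and probably add more selenite, which could make conversion look worse.

In this mixture GSNO is essentially gone in about five minutes. Products then raise A334 to a plateau, and your A500 correction leaves interference behind. Change the measurement before changing the chemistry:

1. Record GSNO alone, add selenite and then cysteine, and scan every 30 seconds for 30 minutes.
2. Locate the lowest A334 − A500 and see whether the 334 nm band has disappeared.
3. Run cysteine and selenite without GSNO to reveal product absorbance. Don't simply subtract it, since GSNO may alter product formation.
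4. Report (start − minimum)/start and the time of the minimum, calling the fraction a lower bound if absorbance rebounds.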